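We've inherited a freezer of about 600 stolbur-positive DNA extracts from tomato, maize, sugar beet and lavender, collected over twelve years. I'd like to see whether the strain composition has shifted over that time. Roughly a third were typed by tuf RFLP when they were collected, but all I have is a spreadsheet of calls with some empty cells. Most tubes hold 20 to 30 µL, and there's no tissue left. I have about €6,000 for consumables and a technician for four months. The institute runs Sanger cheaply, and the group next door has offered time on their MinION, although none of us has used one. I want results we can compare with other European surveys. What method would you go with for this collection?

I'd Sanger sequence stamp across the collection, then add tuf and secY on a subset. Stamp is short, highly variable and widely reported in European surveys, so it offers the best comparison for the least DNA. Tuf RFLP alone distinguishes too few types to show most shifts.

Start by tabulating the extracts by year, crop and locality, because a change in what was sampled can masquerade as a change in strains. Then pilot about 40, including the oldest. Dilute 3 µL of each 1:5, use 2 µL per 25 µL reaction with the published nested stamp primers, and return the stocks to the freezer. Keep the first-round products for repeats, and put water controls on every plate. Retry stamp failures with both neat and more dilute template to separate low titre from inhibition.

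The standard nested tuf primers can miss many stamp-positive beet taproots. Before spending DNA on repeats, rerun weak or negative samples with fusAF1/tufBR1 followed by fusAF2/tufBR1, and trim the sequences to the standard fTufAy/rTufAy region. The benefit in your other crops is uncertain, so check it in the pilot.

At an assumed €3 per read, 600 forward reads cost €1,800. Allow about €1,500 for PCR and cleanup, and €1,800 for tuf and secY in both directions on 150 extracts covering each stamp variant, crop and period. That leaves €900 for repeats and reverse reads of new or ambiguous alleles. Confirm new variants from an independent PCR and match the rest to published sequences. One month for the pilot, two for typing and one for repeats and analysis is realistic.

Treat the spreadsheet as provisional and its blanks as unknown. Include 30 or so previously typed extracts in the tuf subset to check agreement, remembering that HpaII does not separate tuf-b1 from tuf-b2. It also scores tuf-d, which can be common in sugar beet, as tuf-b. Recheck old beet tuf-b calls by sequencing or a separate TaiI digest, or the change of method could look like a new strain arriving. Analyse trends within crop and region, grouping years where numbers are thin, and report failure rates by year and crop, since older DNA may drop out more often.

I'd save the MinION for resolving mixed infections if many traces show double peaks. It becomes attractive for several loci on all 600, but learning barcoding and analysis would use much of your four months. If you need finer resolution within a dominant stamp type, add vmp1 instead.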